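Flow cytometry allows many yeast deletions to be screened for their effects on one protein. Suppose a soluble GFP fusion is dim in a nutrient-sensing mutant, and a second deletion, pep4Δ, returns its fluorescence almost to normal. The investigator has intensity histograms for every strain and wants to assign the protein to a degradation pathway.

Put the rescued cells under a microscope with a vacuolar dye and find the GFP. A conventional cytometer sums fluorescence over the cell, so it cannot distinguish protein trapped in vacuoles from protein stabilized in the cytoplasm, perhaps through altered nutrient signaling. That mechanism is still conjectural. Then blot both strains for free GFP near 27 kDa, adding phosphatase-treated lanes to reveal any loss of phosphorylation upon rescue. Assign the protein to the vacuole only if it accumulates there and releases GFP in a Pep4-dependent manner. Cytoplasmic rescue leaves the pathway unassigned.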